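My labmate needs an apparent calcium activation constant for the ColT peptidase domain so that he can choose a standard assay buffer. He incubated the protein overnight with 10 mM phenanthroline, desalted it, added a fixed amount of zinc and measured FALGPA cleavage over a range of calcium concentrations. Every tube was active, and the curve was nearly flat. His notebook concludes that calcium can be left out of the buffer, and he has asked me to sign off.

This curve cannot justify dropping calcium. Phenanthroline spares calcium, and overnight exposure can leave this domain about half active and unresponsive to either metal or both. A flat line is therefore expected even if calcium matters.

He should start again with fresh protein in 10 mM EDTA overnight at 4 °C, alongside a mock. After desalting into 250 mM Tricine, 400 mM NaCl, pH 8.2, both samples should be diluted to 0.1 mg/ml and given nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C. In matching assay buffers, the pair should lift stripped activity about fourfold. Because labs report mixed outcomes, he should check recovery from each chelator against the mock given both metals.

He can then titrate calcium at fixed zinc and substrate. If the response is hyperbolic, he should fit v = v₀ + Δv[Ca]/(K + [Ca]), leaving v₀ free because considerable activity survives chelation. The buffer should contain enough calcium to reach the plateau for this peptide assay.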